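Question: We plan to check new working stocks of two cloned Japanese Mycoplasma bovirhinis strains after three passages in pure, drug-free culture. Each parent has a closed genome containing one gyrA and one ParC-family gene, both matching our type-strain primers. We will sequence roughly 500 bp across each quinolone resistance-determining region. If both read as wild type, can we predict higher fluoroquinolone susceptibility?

Best answer: You would be inferring that no mutation exists from primers that see just one version of a gene. That inference fails when a relative of the gene carries the change but is too different to amplify. It is a real problem in this species, since many Japanese isolates have an additional homolog, parC′. A Ser80 substitution there, together with a GyrA Ser83 change, predicts low susceptibility even when ordinary parC is wild type.

However, there has to be another copy to overlook. Your genomes are closed, each has a single ParC-family gene, and your primers match it. A few passages in pure culture won't supply a divergent second one. Your two reactions therefore cover the relevant targets, so run them as planned and record wild-type stocks as predicted to have higher susceptibility.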